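A tiny stained balloon, probably expelled cytoplasm, sometimes clings to a pollen grain. Counting software can accept it as another viable grain. Because some plant varieties carry more balloons than others, the error can create a convincing difference between them, and it repeats from slide to slide.

Plant virologists have their own double. Geminivirus particles are two shells fused together, yet separate shells lying in pairs have nearly the same profile, and counting them flatters a mutant's ability to assemble. Both counts go wrong because resemblance is enough for admission.

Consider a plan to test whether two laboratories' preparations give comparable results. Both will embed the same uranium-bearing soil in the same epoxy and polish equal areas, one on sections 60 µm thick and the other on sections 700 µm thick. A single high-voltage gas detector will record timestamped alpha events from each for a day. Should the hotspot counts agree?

Here too, anything of the right appearance gets counted, and one group may hold more imitations. Surface air pockets can create weak hotspots, probably by electrical discharge, but almost never do below about 100 µm thickness. The thick sections thus correspond to the balloon-prone variety, and may well score higher. The other laboratory could be blamed for losing grains, although uranium alphas escape from only the top 20 µm or so of either preparation.

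Remeasuring in a new position would reproduce the pockets, and spectra do not dependably distinguish them. Before comparing totals, plot every spot hour by hour from the beginning. Set aside those that grow for several hours and then plateau, the mark of air pockets, and those that dwindle, the mark of dust or electronic discharge. Compare the laboratories on steady sources alone.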